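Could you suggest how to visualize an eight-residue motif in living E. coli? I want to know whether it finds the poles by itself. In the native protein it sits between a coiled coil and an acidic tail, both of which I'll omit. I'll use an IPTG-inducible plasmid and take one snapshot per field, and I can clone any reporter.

People usually choose reporters by worrying about bleaching, which hardly matters for single snapshots.

The real difficulty is that the reporter will be much bigger than its cargo, and such additions can create or prevent interactions unnoticed. A tag can even inactivate one small fungal protein while sparing its relative, for reasons unknown, with both correctly delivered. For you, a reporter that pairs up could compensate for the absent coil, so the motif would falsely seem self-sufficient.

Don't rely on mCherry, which apparently can do just that, although it is classed as monomeric and its tag-only and point-mutant controls may be flawless. Make three superfolder GFP fusions with identical linkers: a monomer with lysine 206, a dimerizer with alanine 206, and another with N149Y. Express the free tags too. At comparable protein levels, count the fraction of fluorescent cells with foci. If the monomeric fusion localizes, the motif needs no added pairing. If only the dimerizing fusions do, describe it as sufficient when dimerized.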